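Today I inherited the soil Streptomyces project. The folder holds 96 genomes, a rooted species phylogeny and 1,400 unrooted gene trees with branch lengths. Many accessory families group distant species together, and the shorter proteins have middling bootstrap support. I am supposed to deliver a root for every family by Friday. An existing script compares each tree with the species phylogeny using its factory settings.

Distant species grouping together, alongside middling support, suggests both horizontal transfer and reconstruction error. Each undermines rooting by duplication-transfer-loss parsimony, which is what this script does. With heavy transfer, I would get roots near the tips that are little better than guesses.

I will therefore start with minimal ancestor deviation (MAD), which is fairly insensitive to both problems. For every candidate root, I take each leaf pair i and j, find their ancestor a, and calculate 2d(a,i)/d(i,j) − 1, where d is path length. The position with the smallest root mean square wins.

Next I will reconcile those rooted trees with the species phylogeny and count transfers per leaf. Families at or below about 0.05 get rerooted by parsimony. For an 80-leaf tree, that means four transfers. I could stretch to 0.1 for nearly error-free trees, but my short proteins hardly qualify. Everything else keeps its MAD root. The boundary is soft, since counts depend on costs and tree quality.

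The script's loss/duplication/transfer costs must also change from 1/2/3 to 1/2/5. I am tempted to discount transfers because they are common, but a higher price places roots better even then. It still won't save the most mobile families. I have no basis for going above 5, or for claiming better event counts.

To check, I will divide the smaller root clade's leaf count by the larger's in widespread families. These ratios should broadly resemble the species tree's, provided transfers seldom cross its deepest split. A pile near zero against a reasonably balanced species tree would worry me, though agreement is only indirect support.

I won't discard a MAD root for costing a few percent more than the cheapest reconciliation. I will flag families with very uneven rates, since MAD deteriorates away from a clock.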